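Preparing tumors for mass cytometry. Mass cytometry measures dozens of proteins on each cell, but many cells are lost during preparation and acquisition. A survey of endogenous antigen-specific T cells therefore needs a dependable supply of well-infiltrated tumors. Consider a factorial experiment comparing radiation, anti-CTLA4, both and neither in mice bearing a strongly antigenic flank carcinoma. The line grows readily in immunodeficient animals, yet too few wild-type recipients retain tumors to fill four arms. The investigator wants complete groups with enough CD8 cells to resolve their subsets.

Give a single intraperitoneal injection of 200 µg of depleting anti-CD8 on the day of implantation. This suspends the response that destroys young grafts and can permit establishment in every recipient. Raising the inoculum alone leaves that response active.

Although removing the population under study seems self-defeating, its absence is temporary. Around three weeks later, tumors can be rich in endogenous CD8 cells with an exhausted surface phenotype. Continued antigen supply after the antibody wanes is the likely reason.

Use a validated clone, commonly 2.43, and implant 2.5–5 million cells subcutaneously. Dose all four arms identically, without boosting. Verify depletion in blood after a few days and track recovery weekly, with a detection antibody that binds despite the depleting one. Begin treatment or baseline collection at about three weeks, postponing within humane limits if recovery lags.

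The metal-tagged panel should cover CD8, an antigen multimer, PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67. Expect CD44-positive, CD62L-negative cells to dominate. Reserve channels for CD4 and Foxp3, as regulatory cells may form around a quarter of the CD4 infiltrate. Report tumor take, CD8 cells per gram and peptide-induced interferon gamma, because phenotype alone does not demonstrate lost function.

The design also requires undepleted animals receiving matching therapy. Compare their responses with those of depleted animals, and measure the residency marker CD103 on tumor-specific CD8 cells in both. Transient immune blockade at implantation can remove CD103-positive cells and prevent cures by radiation plus anti-CTLA4 even when cell numbers appear normal. Radiation alone can work after early depletion, but the combination begun three weeks after anti-CD8 is untested.

Evidence for this approach is limited and establishes neither a general take rate nor normal repertoire and residency. For each new line or clone, first compare take, growth and infiltration with an isotype control. Omit depletion for reliably growing lines and for studies of priming, spontaneous rejection or times before recovery.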